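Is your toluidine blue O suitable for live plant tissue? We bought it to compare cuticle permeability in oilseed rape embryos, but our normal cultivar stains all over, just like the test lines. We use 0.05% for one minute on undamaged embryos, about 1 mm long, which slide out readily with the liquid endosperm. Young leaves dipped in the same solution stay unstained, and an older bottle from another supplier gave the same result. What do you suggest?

Yes, toluidine blue O is routinely used on live plant tissue, and 0.05% is a standard concentration for cuticle tests. Your unstained leaves and the matching result from a second bottle suggest that the dye is behaving properly. The likeliest explanation is the age of the embryos. At about 1 mm, with the endosperm still liquid, they are young. Normal Arabidopsis embryos only begin excluding the dye around mid torpedo stage and keep tightening afterwards. Rape is probably similar, though its timing needs checking. Uniform staining fits this, whereas handling damage usually gives patches.

We suggest first running a developmental series on the normal cultivar alone, from your present size through to full-sized green embryos, with about ten per stage. Stain for one minute, rinse well, and compare your lines once the control cotyledons stay reliably clear, probably when the embryos fill the seed but have not begun to dry. Match embryos by stage rather than days after flowering, so that a delayed line doesn't look defective, and disregard the root tip and suspensor end, which can stain regardless.

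If you need this particular stage, try 0.005% and 0.01% for 10, 30 and 60 seconds, looking for a condition that leaves the control pale, though there may be little barrier to compare yet. Rinse the embryos beforehand, since adhering endosperm can take up dye. Keep them wet throughout, and include about 0.3 M sorbitol in the rinses and stain to limit osmotic injury. A deliberately pricked embryo makes a useful positive control. You can also cut a stained one open to see whether the colour has entered the tissue or just sits on a surface film.

If the normal embryos stain under every condition, test the cotyledons of newly germinated seedlings, using 0.05% for two minutes. Treat this as supporting evidence only, since seedlings can leak even when their embryos did not. Transmission electron microscopy will show whether the young embryos' cuticle is continuous, but a continuous cuticle can still be permeable. For now, your result doesn't tell you whether the test lines are normal or defective.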